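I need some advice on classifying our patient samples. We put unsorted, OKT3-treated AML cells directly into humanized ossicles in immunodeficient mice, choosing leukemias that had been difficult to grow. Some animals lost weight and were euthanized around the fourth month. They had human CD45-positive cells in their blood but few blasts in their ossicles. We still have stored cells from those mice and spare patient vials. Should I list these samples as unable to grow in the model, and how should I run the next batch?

Calling them non-engrafters could blame the leukemia for an experiment that T cells cut short. A brief OKT3 incubation can fail with local delivery, allowing graft-versus-host disease to arrive ahead of a slow graft. Stain your stored cells for CD3 alongside CD33, CD34 and CD14. If T cells dominate, record those attempts as inconclusive.

For the next batch, change the route to intravenous injection, which populates ossicles about equally well in unirradiated mice. Use ossicles aged 4–8 weeks. Expose the cells to OKT3 at 1 µg per million for 15–30 minutes, skip the wash, and administer 0.4–1.0 million per animal. Reserve local injection for purified blasts or physically T-depleted cells.

Aim for 30 weeks, observing humane endpoints. Examine each ossicle before declaring failure, since weak grafts may never show in blood, and verify the patient's mutations in sorted blasts. Some samples will fail by either route.

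The route effect is thinly documented and inconsistent across laboratories. Check it with monthly bleeds, and watch any mouse reaching 1% human T cells more closely.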